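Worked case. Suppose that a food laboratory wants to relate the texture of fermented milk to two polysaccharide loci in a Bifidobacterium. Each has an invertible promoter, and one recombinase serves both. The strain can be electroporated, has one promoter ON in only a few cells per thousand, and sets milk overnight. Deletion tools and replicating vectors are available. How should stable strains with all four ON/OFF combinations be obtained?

The task calls for equal access to states that the organism occupies very unequally. Taking away the agent of switching makes those states permanent without changing their shares. Deleting this recombinase should thus give mostly clones with the rare promoter OFF, and that locus's contribution to texture would go unmeasured.

A way round this is known from Bacteroides, where deletants tend to share the dominant orientations, but recombinase supplied from a plasmid can remove the bias. Higher expression may be responsible. Whether Bifidobacterium responds likewise has to be checked.

Begin with one markerless deletant, and introduce the recombinase gene on a replicating vector, using a promoter active in this host. After growth under selection, run orientation PCR with the deletant and wild type as controls. If the method transfers, the rare orientation should now be well represented. In that case, passage several cultures without antibiotic, type the sensitive colonies, and confirm plasmid loss and stable orientations. If the plasmid will not cure, or a combination never appears, install that combination by allelic exchange.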